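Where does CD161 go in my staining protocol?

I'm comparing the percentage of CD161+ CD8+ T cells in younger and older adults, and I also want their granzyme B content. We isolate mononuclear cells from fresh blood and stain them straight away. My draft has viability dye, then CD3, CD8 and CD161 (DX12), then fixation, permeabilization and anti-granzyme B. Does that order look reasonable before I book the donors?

Best answer: Yes, keep CD161 in the surface cocktail. The order becomes a concern after strong stimulation such as PMA/ionomycin, which lowers surface CD161, apparently by internalization. Surface staining then misses positive cells, and adding DX12 after permeabilization recovers at least part of the signal.

Your cells go directly from isolation to staining, so there has been no stimulation to drive that loss. Permeabilizing later for granzyme B doesn't change this. Run your draft, set the gate with a fluorescence-minus-one control, and report CD161+ cells as a percentage of live CD8+ T cells.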